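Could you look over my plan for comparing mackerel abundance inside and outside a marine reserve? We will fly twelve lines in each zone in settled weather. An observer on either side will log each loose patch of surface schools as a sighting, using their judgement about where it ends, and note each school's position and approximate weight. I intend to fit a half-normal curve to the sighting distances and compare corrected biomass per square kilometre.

Hold off on the curve until you know whether recorded fish decline with distance. On tuna flights, sightings get scarcer and bigger farther out while total schools and biomass hold roughly steady, probably because observers divide nearby clusters and merge remote ones. If your mackerel records behave similarly, the correction could add fish you already have.

1. For each zone, assign schools to equal-width distance bands by their own positions. Plot total schools, total biomass, sightings and schools per sighting, with intervals from resampling whole lines.
2. Judge by the two totals, which regrouping cannot change. If they drop, restrict the width or model detection.
3. If the intervals rule out an important drop, start with a strip transect over a range that is flat in both zones. Divide biomass by twice the distance limit times the length flown.
4. Include a whole sighting whenever one of its schools is inside. Check that the share of biomass this brings in from outside is similar between zones, and that half the width gives a similar contrast.

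If those checks pass, report the reserve comparison as the ratio of the two relative indices.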